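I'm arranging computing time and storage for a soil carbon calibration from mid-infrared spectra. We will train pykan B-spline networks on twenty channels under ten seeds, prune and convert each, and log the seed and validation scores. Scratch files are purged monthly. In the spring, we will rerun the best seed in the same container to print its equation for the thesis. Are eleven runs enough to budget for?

Your schedule keeps a recipe and discards its product, which works only if every stage repeats. Stages that select a function and then optimise it may not, because rounding differences too small to affect a score can tip the selection. This is the probable reason that pykan's conversion varies under a fixed seed. Your spring network could match its logged R² to six decimals and still yield a useless equation, with the winning formula long since purged. Some seeds repeat closely, but one that does tells you little about the others.

Budget about thirty runs, and write every equation to permanent storage as it appears. After the first ten seeds, repeat at least three about six times each, including the worst and the thesis candidate. Use both a shared process and fresh ones, and confirm that the networks agree, so that any remaining spread belongs to conversion.

Log each equation's validation accuracy and its fidelity, which is R² calculated with the network's predictions as the reference. Count fidelity under roughly 0.5 as failure, though this tentative limit catches only disasters. Select a saved equation before testing, and report within-seed and between-seed results separately. In the spring, copy that equation from its file.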